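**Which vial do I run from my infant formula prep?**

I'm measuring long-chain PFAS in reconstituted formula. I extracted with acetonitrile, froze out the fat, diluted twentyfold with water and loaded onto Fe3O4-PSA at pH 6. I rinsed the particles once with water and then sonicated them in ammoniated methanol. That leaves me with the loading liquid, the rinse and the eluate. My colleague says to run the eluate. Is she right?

**Best answer**

Concentrate the ammoniated methanol and run it, as she suggests. The time to doubt a basic eluate from these particles is when an organic wash came first, because acetone or a similar solvent can carry off long-chain PFAS without base. Your only rinse was water, and you removed the fat before loading. The eluate is therefore the first strong solvent the loaded particles met, and it is where the PFAS should be. Use polypropylene vials without PTFE liners, and confirm recovery with your routine spiked formula and blank.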